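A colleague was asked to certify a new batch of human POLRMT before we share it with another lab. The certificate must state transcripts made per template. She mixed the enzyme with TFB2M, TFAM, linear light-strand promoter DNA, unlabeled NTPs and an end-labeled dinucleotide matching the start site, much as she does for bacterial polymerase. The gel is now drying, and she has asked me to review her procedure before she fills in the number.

I would repeat this with a different primer: the RNA trinucleotide matching +1 to +3, labeled on its 5′ phosphate. This transcript starts with three identical bases, and the dinucleotide slips on them. It can also pick up the +4 nucleotide too early and become a dead end. A good batch could therefore look weak, though by how much is not established.

She should resist ordering the +2 to +4 trimer. Its final, different base looks like an anchor, but it primes poorly. The homopolymer trimer extends efficiently and specifically.

Since that ranking is qualitative, she should check her primer. The repeated nucleotide alone should give no ladder, the +4 nucleotide alone should add one base, and all four NTPs should give full-length run-off on a denaturing gel.

For the certificate, she should raise the primer until yield plateaus, titrate TFAM because excess inhibits, and sample while accumulation is linear. With unextended primer kept on the gel, primed transcripts per template equal total primer concentration × (run-off counts ÷ total lane counts) ÷ template concentration.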